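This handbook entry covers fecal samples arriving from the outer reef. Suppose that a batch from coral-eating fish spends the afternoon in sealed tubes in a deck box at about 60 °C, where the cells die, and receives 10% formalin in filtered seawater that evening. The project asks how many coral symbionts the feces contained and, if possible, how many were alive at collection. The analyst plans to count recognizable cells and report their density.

Follow the analyst's plan. Stopping at totals would waste information if the samples had been fixed promptly, because trypan blue still distinguishes Symbiodiniaceae after 10% formalin. Five minutes in 0.16% dye leaves cells that were alive at fixation golden-brown and turns previously dead ones blue. In this batch, however, the cells died in the deck box before the formalin went in. Color cannot distinguish a cell that died inside the fish from one that died that afternoon.

1. Record the collection time, heat exposure and fixation time, so that later readers can see why there is no viability figure.
2. Record the sample and fixative volumes, because the final density must be corrected for dilution.
3. Homogenize for about five seconds to break up clumps, keeping the formalin fumes contained.
4. Filter through 120 µm and then 20 µm nylon mesh. Keep the filtrate, since the symbionts pass through while coarse debris stays behind.
5. Make eight hemocytometer counts under brightfield with a 20× objective to average out uneven loading. Omit the dye, since it cannot answer the question about collection.
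6. Count round cells of about 6–12 µm with visible organelles and a prominent pyrenoid or accumulation body. Confirm them at higher magnification to exclude similar particles. If you tally intact cells separately, do not label them as living.
7. Multiply the mean chamber concentration by the dilution, which is (sample volume + fixative volume)/sample volume when nothing else is added. This gives recognizable cells per milliliter of the original sample.
8. Average across fish, because repeated counts from one tube describe only one animal.

Report total or intact symbiont density with a note on the overheating, and state that viability at collection cannot be recovered from this batch.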